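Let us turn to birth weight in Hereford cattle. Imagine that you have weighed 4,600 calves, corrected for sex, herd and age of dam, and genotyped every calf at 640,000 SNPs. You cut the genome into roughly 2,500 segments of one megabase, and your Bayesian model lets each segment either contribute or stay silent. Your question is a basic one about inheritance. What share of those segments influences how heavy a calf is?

Your instinct will be to call that share P and let the full dataset estimate it. But with one common effect variance, you may be told that almost every segment matters. So many markers on so few calves probably let empty segments fit noise, and separate chains can agree on the inflated answer.

Could each segment have its own variance? Then it has two ways to be silent, exclusion or a tiny variance, and P barely leaves its starting value.

Instead, remember that causal loci stay put whichever chip you buy. Keep about 50,000 evenly spaced SNPs and use a common variance. With w of W segments included, draw P from Beta(1 + w, 1 + W − w) at each iteration, starting chains at 0.04 and 0.4. Then restore all the markers and hold P at that pilot's posterior mean.

Be suspicious if the pilot follows its start or approaches one. Support for this approach comes only from limited simulation, so simulate a known P on your own genotypes and see whether you get it back.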